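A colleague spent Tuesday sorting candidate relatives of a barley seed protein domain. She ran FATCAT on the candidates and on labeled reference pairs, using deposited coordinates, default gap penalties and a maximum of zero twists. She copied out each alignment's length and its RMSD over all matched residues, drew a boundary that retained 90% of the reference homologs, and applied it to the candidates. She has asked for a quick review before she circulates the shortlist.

The reported RMSDs can be used as they stand. A flexible aligner's RMSD becomes misleading for this task when fragments have been moved independently, because unrelated domains then fit closely as well. In that event, the matches need rescoring with one superposition of the original coordinates.

Her run allowed zero twists, so every value already comes from a single rigid fit, and refitting the same residues would return the same number. She also accounted for length and calibrated under identical settings. She should go ahead and circulate the shortlist.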